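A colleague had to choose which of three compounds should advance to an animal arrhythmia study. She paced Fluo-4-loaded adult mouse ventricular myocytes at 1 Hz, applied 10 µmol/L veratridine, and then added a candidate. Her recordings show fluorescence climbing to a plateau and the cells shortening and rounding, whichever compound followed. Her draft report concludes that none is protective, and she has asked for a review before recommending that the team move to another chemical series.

Recordings like these arise when sodium accumulates beat after beat in an intact cell. Veratridine holds some channels open, depolarization lengthens, and sodium/calcium exchange shifts toward calcium loading. Modest loading produces extra transients, while heavy loading produces irreversible hypercontracture. Micromolar doses suit voltage clamp, which controls voltage and internal sodium, but can be a hundredfold or more too high here. Even a useful compound would look inactive in these cells, so the decision should wait for a repeat.

She should first reset the challenge. After loading with 1 µmol/L Fluo-4 AM for 30 to 60 minutes, she should pace at 1 Hz about 10% above threshold and image at 20 Hz or faster under dim light, keeping only stable cells with no spontaneous activity. At about 20 nmol/L veratridine, she can expect unpaced transients within minutes. That figure has limited support, so she should lower it if cells drift toward hypercontracture and raise it gradually if they remain regular. The right dose sustains events in cells that last the entire run.

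She can then take each cell through baseline, veratridine, veratridine plus candidate, and veratridine again. Each treatment needs over two minutes, with its last 50 seconds recorded continuously alongside stimulus times. She should count peaks unrelated to a stimulus and, from these paired counts, score each candidate as 1 − (mean count with veratridine plus candidate)/(mean count with veratridine alone).

A candidate deserves consideration even for partial suppression, provided events return on its removal, which argues against rundown. She should also test each alone on normal transients and verify that 5 µmol/L tetrodotoxin reduces events. Those results can support a ranking. Calling the winner a selective late current blocker would additionally require measuring late current, peak current and exchanger activity.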